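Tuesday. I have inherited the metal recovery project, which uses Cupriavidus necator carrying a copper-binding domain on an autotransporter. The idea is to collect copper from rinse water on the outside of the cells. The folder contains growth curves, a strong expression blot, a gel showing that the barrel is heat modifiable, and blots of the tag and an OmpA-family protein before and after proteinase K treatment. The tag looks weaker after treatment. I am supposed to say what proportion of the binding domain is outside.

What would persuade me? Abundant protein and a folded barrel do not locate the cargo. The weaker band only helps if I know how much would have vanished from inside the cells. If this fusion loosens the envelope, the protease could remove something like half of a soluble periplasmic protein and hardly touch an anchored one such as OmpA. My entire signal could be leakage. For today, the answer is undetermined.

Above all, then, I need a soluble periplasmic marker, probably SurA, measured in the very cells making the fusion. Vector-only cells would miss any harm it does.

I will split replicate induced cultures into mock and digested halves, start with 100 µg/ml proteinase K at 37 °C for 30 minutes, and stop with PMSF. Each pair gets probed for the tag, the OmpA-family protein and SurA. Dividing digested by mock gives me F for the tag and S for SurA.

If those overlap within the scatter, I will write that exposure was not demonstrated. If F sits well below S, I can offer 1 − F/S as a rough proportion. That presumes hidden fusion is lost as readily as SurA, which has not been validated. Should S come out low, I would rather give a qualitative answer and try gentler induction or an hour's digestion on ice.

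Next I want immunofluorescence without permeabilization, including one control known to be outside and one kept in the periplasm. Dark cells alone would not settle it, since the epitope might be masked. While at the microscope I will check for elongated cells by phase contrast, whatever the growth curves say.

This reasoning rests on limited E. coli work, so I should digest a lysate to see that both marker and cargo are susceptible here. Resistant cargo would make me underestimate display. I will also blot the medium for released domain.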